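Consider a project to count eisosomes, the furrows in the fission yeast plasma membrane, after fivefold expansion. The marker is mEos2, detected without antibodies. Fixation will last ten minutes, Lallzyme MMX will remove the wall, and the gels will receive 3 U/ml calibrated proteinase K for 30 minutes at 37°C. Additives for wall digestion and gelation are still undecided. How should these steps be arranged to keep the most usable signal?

Two reagents in this sequence can cut the same substrate, one by design and one through impurity. It is tempting to regard the second as pure damage. However, where the deliberate treatment is only just strong enough, the accidental one may be making up the difference, and eliminating it sacrifices the purpose of both.

The accidental cutter is a protease in Lallzyme, and the obvious defence of mEos2 would be PMSF. Under these conditions that choice produces cells that swell poorly or unevenly. Neighbouring furrows would remain unresolved, and the count would come out low. Support for this is qualitative and limited, but the contaminant seems to help proteinase K break up the cell interior.

The design should accordingly keep that activity and save fluorescence elsewhere. Incubate the fixed cells for two hours at 30°C with Lallzyme, starting from 100 mg/ml and checking the lot, in pH 5.8 citrate/phosphate with 1.2 M sorbitol. Add no inhibitor, and do not permeabilize first. It is a particular property of this system that Lallzyme costs little signal unless the cells have met detergent. After anchoring, cast the gel with 0.05% freshly prepared glutathione to limit radical damage, and carry out the proteinase K digestion as planned.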